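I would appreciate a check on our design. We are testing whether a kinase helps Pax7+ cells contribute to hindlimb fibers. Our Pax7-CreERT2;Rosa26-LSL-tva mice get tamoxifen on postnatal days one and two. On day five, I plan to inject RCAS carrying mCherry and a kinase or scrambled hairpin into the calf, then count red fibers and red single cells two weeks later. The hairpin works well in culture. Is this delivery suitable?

Yes, keep the local injection. Delivery becomes awkward when the question concerns quiescence in adults. Their satellite cells seldom divide, RCAS favors cells that do, and wounding the muscle to improve infection destroys the state under study. There, three daily tail-vein doses of concentrated virus can label enough cells without injury. Control cells should be over 95% Pax7+ and under 5% MyoD+ after three weeks, so gains in MyoD and fiber labeling expose activation. Experience with that approach is mixed, and anyone adopting it should verify the yield first.

Your animals are five days old at injection. Many of their Pax7+ cells are already cycling and fusing as the muscle grows, so the vector has ready targets and your question needs no dormant baseline.

Give littermates equal small volumes of matched stocks, so that needle effects are shared. Confirm labeling and knockdown in the first litter. At harvest, compare red fibers per red single cell, treating each pup as one replicate. Expect plenty of labeled fibers in controls, because that reflects normal growth.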